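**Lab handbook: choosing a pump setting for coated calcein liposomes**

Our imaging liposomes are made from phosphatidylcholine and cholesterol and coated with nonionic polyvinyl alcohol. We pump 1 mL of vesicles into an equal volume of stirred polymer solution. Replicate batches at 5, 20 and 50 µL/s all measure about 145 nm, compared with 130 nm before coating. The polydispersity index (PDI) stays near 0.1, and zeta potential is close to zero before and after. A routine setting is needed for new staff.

Agreement among slow pump settings can mislead when a polymer carries the opposite charge to the vesicles. In that case, the first vesicles reverse sign and probably stick to later ones, so every slow setting may aggregate alike. A nearly instantaneous addition into well-stirred excess polymer is then needed before rate can be ruled out.

Our polymer is uncharged, and the vesicles remain near neutral throughout. Oppositely charged populations never form, so take the agreement at face value and choose a convenient setting within the tested range.

1. **Measure each fresh stock before coating.** Its size and PDI let you distinguish a poor extrusion from a problem introduced later.

2. **Prepare the polymer at the usual concentration and dissolve it completely.** Undissolved material scatters light and can be mistaken for large vesicles.

3. **Start the stirrer, then pump at 50 µL/s.** Dividing 1000 µL by this rate gives 20 seconds. It is the most convenient of the settings already shown to be equivalent, and there is no reason here to add a rapid injection trial.

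4. **Keep the established temperature and incubation time.** Both can affect adsorption, and the pump comparison applies to the conditions under which it was made.

5. **Measure size and PDI again.** A modest size increase with a narrow distribution is consistent with an adsorbed layer. Do not expect a change of sign in zeta potential, because this coating supplies no charge.

6. **Record the setting and accept batches within the usual replicate spread.** If one falls outside it, check the stock, polymer solution and cuvette first, since the pump setting has not been a source of variation.

Review this entry if the formulation changes to charged vesicles with an oppositely charged coating, such as anionic liposomes with chitosan.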